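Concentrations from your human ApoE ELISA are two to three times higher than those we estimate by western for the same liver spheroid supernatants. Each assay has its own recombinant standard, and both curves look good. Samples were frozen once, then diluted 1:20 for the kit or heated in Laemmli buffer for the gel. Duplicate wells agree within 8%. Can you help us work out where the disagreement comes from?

The likeliest cause is that the two standards disagree. Recombinant proteins can differ in assigned concentration and immunoreactivity while each gives an excellent curve, and your tight duplicates show precision without establishing accuracy.

The quickest check is to swap them. Run the western standard in the ELISA, and both standards on one blot at equal nominal amounts, provided the kit standard is concentrated enough and its carrier protein doesn't distort the lane. On the same plate and gel, include dilutions of two or three supernatants, with and without a known ApoE spike. I'd read the results in this order:

1. If the standards differ by a similar two to threefold factor in both assays, calibration explains it. Check reconstitution volumes, tags and whether each protein is full length, then use one calibrator for both. Dilute stocks stored without carrier can lose protein to the tube, although a depleted western standard would inflate your western estimates, so that would better implicate the ELISA standard.

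2. If western spike recovery is low, or the estimate rises with dilution, the blot is underreading. Albumin in the medium can impair transfer, and strong bands can saturate. Load less, prepare standards in unconditioned medium, and integrate all the ApoE glycoforms. Make sure the Laemmli buffer contains fresh reducing agent, since ApoE3 and ApoE2 form disulfide-linked complexes that run outside the monomer band.

3. Even with good spike recovery, the blot can underread sialylated ApoE, which liver cells can secrete. The monoclonal WUE-4 detects it poorly even after denaturation, though other antibodies may not share this bias. Incubate supernatant with and without broad-specificity neuraminidase for an hour at 37°C before adding Laemmli buffer, and blot the pair together. If total signal rises, quantify digested samples. If you use WUE-4, include this in the first run.

4. If corrected ELISA values at 1:10, 1:20, 1:40 and 1:80 differ by more than about 20%, suspect matrix interference and use the range where they level off. Test unconditioned medium too, especially if it contains serum.

5. If everything passes, the ELISA may respond differently to native, lipidated ApoE than to recombinant protein. Run a serum reference with an assigned ApoE value in both assays to see which comes closer.

A single freeze is unlikely to explain this. If it remains unresolved, targeted mass spectrometry of unglycosylated peptides with a labelled standard can arbitrate. Meanwhile, if the ratio is constant across samples and treatments, comparisons within either assay should still hold.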